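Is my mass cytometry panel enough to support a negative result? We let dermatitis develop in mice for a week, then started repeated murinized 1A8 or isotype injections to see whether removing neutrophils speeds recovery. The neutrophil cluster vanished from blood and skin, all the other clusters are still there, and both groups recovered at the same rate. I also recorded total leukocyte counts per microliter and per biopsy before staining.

Not yet, because a cluster that is still there may have grown. This antibody can expand monocytes, which could keep the dermatitis going and conceal a benefit.

Multiply each sample's monocyte fraction by its total leukocyte count, since frequencies climb automatically when neutrophils vanish. Estimate the depleted-to-isotype ratio, with a confidence interval, for blood and skin. Narrow intervals around one settle this concern.

If monocytes expanded, rerun with another regimen, such as rat 1A8 against its own isotype. It is less efficient, so verify both substantial skin neutrophil loss and unchanged monocytes before interpreting recovery.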